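Red blood cells can sit beside a reactive ceramic bone scaffold for an hour and stay intact. Leave them a day and many burst, possibly because the ceramic keeps changing the liquid's ions and pH. The customary short test makes damaging and gentle materials look equally safe.

My other reading was on inhibitors of the enzyme MTAP. Some cancer lines seem resistant at six days, when a known sensitive line has already responded, but prove very sensitive by twelve. They may compensate at first by making more enzyme. Both assays stop before the slow cases have declared themselves, and both record the wait as a negative.

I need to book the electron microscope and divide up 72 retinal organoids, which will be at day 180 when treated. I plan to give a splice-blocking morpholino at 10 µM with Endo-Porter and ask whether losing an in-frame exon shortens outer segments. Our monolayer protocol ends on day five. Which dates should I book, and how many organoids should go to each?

That five-day endpoint was set by cells that respond promptly, and a slower preparation would hit it with most of its response still to come. My monolayer corresponds to the sensitive cancer line, and normal-looking outer segments to the intact red cells. I could declare the exon dispensable before removing much of it.

The analogies can't give me a date. What is known, on thin evidence, is that skipping in these organoids can rise all month, to roughly a third after one dose and over half with weekly dosing. Shortening may not be clear until week four. I can't hurry it with more oligo, because toxicity starts around 25 µM.

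I'll stay at 10 µM, with single-dose and weekly arms and a control oligo for each. Of the eighteen organoids per arm, three will supply RNA at each of weeks one, two and four. The other nine go to the microscope at week four.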